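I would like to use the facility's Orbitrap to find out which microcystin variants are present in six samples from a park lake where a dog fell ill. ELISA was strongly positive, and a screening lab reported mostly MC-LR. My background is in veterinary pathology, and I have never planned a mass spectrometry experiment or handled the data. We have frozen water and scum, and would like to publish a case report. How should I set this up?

Ask the facility for LC with high-resolution MS/MS, including data analysis, and meet them before thawing anything. Bring the ELISA results to guide dilution.

Start with scum, which usually holds the most toxin. Freeze and thaw a portion three times, sonicate in roughly 75% methanol and centrifuge. Lyse the water likewise before filtering. Request a C18 separation, positive-ion full scan and data-dependent fragmentation, covering singly and doubly charged ions, with blanks and a spiked sample.

Buy a mixed microcystin standard and have them search CyanoMetDB for other variants, reporting those without standards as tentative. If they find the minor variant [D-Asp3]MC-LR, ask them to confirm fragments at m/z 539.3 and 375.2, since other variants can match its mass and retention time. Include anatoxin-a if signs were neurological.

Keep half of everything frozen, along with any vomit, serum, urine or liver, because demonstrating toxin in the dog would greatly strengthen your report.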